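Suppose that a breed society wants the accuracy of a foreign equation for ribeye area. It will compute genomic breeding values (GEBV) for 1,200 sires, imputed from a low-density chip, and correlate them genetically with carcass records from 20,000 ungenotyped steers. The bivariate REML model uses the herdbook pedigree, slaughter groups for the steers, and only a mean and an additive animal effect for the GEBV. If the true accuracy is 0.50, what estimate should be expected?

Notice that one quantity has been decided in advance: the GEBV has no residual. When an imposed value is wrong, a fit compensates through the parameters it can still move. In MRI of muscle, for example, fixing water's free diffusivity too high yields fibre diameters that are too small, yet entirely believable.

Here the movable parameter is the GEBV's genetic variance. Errors in genotyping, imputation and parentage create variation that does not follow the pedigree, and this probably gets counted as genetic. Accuracy is the genetic covariance divided by both genetic standard deviations, so it should shrink by roughly the square root of GEBV heritability. At a heritability of 0.64, theory predicts 0.50 × 0.8 = 0.40, and the society would undervalue the equation.

The actual heritability has to be estimated. Although it is one in principle, it can be as low as 0.4 with imputed genotypes. Fit the GEBV alone as mean + animal + residual, then free both residual variances in the joint model, starting the GEBV's at no less than 5% of its variance. Add a residual covariance only if some animals contribute both observations.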